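A hasty reader would blame poor injections when fly embryos given certain Wnt transgenes yield no lines, since the genes should be silent without their activator, Gal4. Probably, though, the promoter leaks enough of these potent signals to kill the animals. Injecting more embryos fails, whereas an insulated vector allows lines to be recovered.

The general point is that something labelled inactive can still have a large effect, and that the technique then takes the blame.

**Exercise**

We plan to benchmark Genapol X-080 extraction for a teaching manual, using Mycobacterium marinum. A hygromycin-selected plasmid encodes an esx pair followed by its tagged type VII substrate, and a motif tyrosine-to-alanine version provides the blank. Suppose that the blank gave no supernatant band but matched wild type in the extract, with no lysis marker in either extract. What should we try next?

**Solution**

The blank is assumed inactive because of its design. A partial block can leave a full-sized response, so question that assumption before adjusting the procedure.

The motif mutant corresponds to the transgene without Gal4, and the stubborn band to the dying flies. Weakening the detergent until the band disappears would resemble refining the injections, and we might discard a sound protocol as nonspecific. The match is only logical: why the mutant stays extractable is unknown, and our control must keep making its protein.

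A motif mutation can abolish release while sparing Genapol extractability, whereas removing the upstream esx pair can eliminate both. So delete both genes, leaving the promoter, ribosome-binding site and tagged wild-type substrate intact. Blot cells, supernatant, extract and extracted pellet. Adopt the new blank if the cells contain substrate, the extract and supernatant lack it, and endogenous PE_PGRS surface proteins still extract normally.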